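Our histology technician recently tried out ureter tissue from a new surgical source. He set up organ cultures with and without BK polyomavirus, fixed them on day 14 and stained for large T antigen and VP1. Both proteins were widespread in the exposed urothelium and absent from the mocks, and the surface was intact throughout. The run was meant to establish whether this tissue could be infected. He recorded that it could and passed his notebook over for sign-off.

The entry can be signed off. A two-week harvest misleads when the question is APOBEC3 induction, since that response emerges around extruding cells nearer day 21. His question was only whether infection took place, and viral proteins can be readily detected by day 14. Large T antigen shows early viral gene expression, VP1 shows late gene expression, and the clean mocks support the specificity of both stains. He should file representative images with the harvest date and keep his conclusion. A longer culture is unnecessary for this purpose.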